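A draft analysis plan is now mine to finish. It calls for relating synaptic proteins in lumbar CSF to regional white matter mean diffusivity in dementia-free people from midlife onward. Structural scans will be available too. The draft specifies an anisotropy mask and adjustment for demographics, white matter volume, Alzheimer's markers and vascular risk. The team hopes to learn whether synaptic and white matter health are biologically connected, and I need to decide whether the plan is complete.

Ventricular volume is missing from that covariate list. For VGF, NPTX2 and GluA4, including it weakens the associations with diffusivity and leaves most nonsignificant. The mask and the listed covariates leave them standing, so the draft could look robust without ever exposing the dependence. For other proteins the pattern isn't established, and I'll need to look.

I'll get ventricular and intracranial volumes from the structural scans, regress the former on the latter, and standardize what is left over. Each model then runs with and without that term on one fixed sample. I'll compare the sizes of the protein coefficients, since a p-value can cross a threshold while the estimate hardly moves.

If an estimate shrinks and its interval takes in zero, I'll write that it can't be disentangled from ventricular enlargement. I won't write "artifact." Dilution plus fluid in the voxels is one candidate explanation, real neurodegeneration is another, and my models can't discriminate. I'm amending the plan to require both estimates with confidence intervals.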